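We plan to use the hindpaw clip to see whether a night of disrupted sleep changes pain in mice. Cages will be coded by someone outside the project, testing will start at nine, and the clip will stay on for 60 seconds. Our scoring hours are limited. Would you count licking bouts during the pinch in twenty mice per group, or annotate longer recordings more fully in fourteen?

Observer bias would be the standard objection, and your coded cages deal with it.

What separates the options is that the first samples only one part of a repertoire. Where responses compete for time, an escalating animal may abandon the very one being counted. Extra animals then only make a misleading difference more convincing.

Under a clip, escalation can bring heavy paw shaking with fewer licking bouts, probably because shaking interrupts the opportunity to lick. Whether sleep loss does this needs checking, but if so, you could mistake sensitization for stress-induced analgesia.

Take the fuller annotation. Time shaking and licking separately during the pinch, and score licking for about five minutes once the clip is off, naming all three as main outcomes in advance. Plot shaking against licking for each mouse to look for a trade. If the sleep-disrupted mice shake more and are still licking after rested mice have stopped, report a heightened response, whatever their bout count during the pinch.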